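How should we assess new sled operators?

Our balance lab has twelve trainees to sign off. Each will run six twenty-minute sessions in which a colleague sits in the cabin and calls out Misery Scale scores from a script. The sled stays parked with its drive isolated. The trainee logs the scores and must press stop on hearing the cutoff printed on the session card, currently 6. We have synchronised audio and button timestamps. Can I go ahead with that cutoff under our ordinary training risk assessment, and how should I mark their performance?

Yes, you can go ahead. A cutoff of 6 needs special thought when a person is actually undergoing sustained provocative motion, since mild nausea may turn into retching before an operator can do much about it. Your sled is parked and the scores are read from a page. Nobody is becoming sick, so the number is simply a cue, and lowering it would protect no one.

Mark this as you would any other practical skill.

1. Write down the pass criteria beforehand. Include logging accuracy, the longest acceptable response time, and a requirement that no stop cue is missed. Take these from your operating procedure.

2. Prepare scripts that reach the cutoff at different times, so that trainees cannot anticipate it. Include one that never reaches it, one that skips past it, and one in which the passenger asks to finish.

3. Give everyone equivalent scripts in a shuffled order. Check the intercom, the clocks and the drive isolation before each session.

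4. Calculate response time as the button timestamp minus the time at which the spoken cue begins. Report each trainee's median and slowest response. With so few sessions each, anything more elaborate adds little.

5. Count missed cues and premature stops separately. A missed cue has no response time, so it would otherwise vanish from the summary.

6. Calculate logging accuracy as correctly entered scores divided by scores spoken. Check against the audio, because the reader may have strayed from the script.

7. Give feedback, and retest anyone who falls short using fresh scripts. Record the outcome, date and assessor in the training file.

Your ordinary assessment should cover getting in and out of the cabin and keeping the drive isolated. These sessions need no extra cleaning supplies or recovery period, and your colleague can go straight on to the next trainee.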